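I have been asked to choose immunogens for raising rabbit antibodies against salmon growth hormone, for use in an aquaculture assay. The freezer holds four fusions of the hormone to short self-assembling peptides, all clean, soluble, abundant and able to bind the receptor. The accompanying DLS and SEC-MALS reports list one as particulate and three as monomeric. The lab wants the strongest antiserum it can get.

Ordinarily one keeps only the particles, but that can discard fusions that look monomeric in buffer and still boost antibody responses considerably. I will keep all four eligible and include apparent monomers in the immunization.

To prioritize, I will look for slightly slower receptor dissociation in replicate SPR runs and, if practical, longer lymph node retention over at least three days. These are tentative clues, especially in rabbits, so their absence disqualifies nothing. My real test is titer against an unfused hormone group given equal dose and adjuvant.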